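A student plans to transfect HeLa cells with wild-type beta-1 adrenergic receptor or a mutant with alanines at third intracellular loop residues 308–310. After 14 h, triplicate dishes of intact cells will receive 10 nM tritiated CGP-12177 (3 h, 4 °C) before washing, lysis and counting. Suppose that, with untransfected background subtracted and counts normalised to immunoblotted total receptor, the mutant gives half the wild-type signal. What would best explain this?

It helps to follow the receptor through the experiment. For 14 hours it is made in the endoplasmic reticulum, passes through the Golgi and accumulates at the plasma membrane. Chilling then essentially stops both delivery and endocytosis, so its distribution holds during the three-hour incubation. CGP-12177 is hydrophilic and reaches only surface receptors on intact cells, and it dissociates slowly enough to survive brief cold washes. The counts therefore report the surface pool, while the blot reports receptor wherever it sits.

The mutant could conceivably reach the surface normally but bind the ligand more weakly. However, the wild-type dissociation constant is roughly 0.3 to 1 nM, so 10 nM occupies over 90% of sites. Halving that occupancy would take roughly a ten- to fortyfold loss of affinity. These residues lie in a cytoplasmic loop, far from the pocket within the transmembrane helices, and although changes there can affect G protein coupling and agonist affinity, this ligand is largely insensitive to coupling. Such a large shift is unlikely.

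The mutant might also fold badly and be held in the endoplasmic reticulum. Three alanines in a long, flexible loop are unlikely to disrupt the helical bundle, and even this would be a real loss from the surface. Simple differences in expression are already covered by the normalisation.

The best explanation is that about half as much of the mutant's total receptor is at the cell surface, most likely because residues 308–310 support efficient delivery through the secretory pathway. Binding at one time point cannot separate slower delivery from faster removal before chilling, so immunofluorescence with Golgi, endoplasmic reticulum and endosome markers would be the natural way to find where the remainder sits.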